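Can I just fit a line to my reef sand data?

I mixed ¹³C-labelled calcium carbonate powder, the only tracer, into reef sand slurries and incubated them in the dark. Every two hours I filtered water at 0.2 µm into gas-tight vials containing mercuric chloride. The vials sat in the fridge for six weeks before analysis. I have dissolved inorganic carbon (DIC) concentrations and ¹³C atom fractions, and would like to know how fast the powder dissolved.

Most people would regress excess ¹³C against time, and that is right here. Use [DIC] × (sample atom fraction − natural atom fraction), allowing for withdrawals, headspace and dilution.

Six weeks of storage would matter with a labelled organic substrate, which cells surviving the mercury could keep turning into ¹³CO₂. You would then freeze paired aliquots and reject vials holding more label than substrate loss explained. But your only tracer is carbonate, which cannot be respired, and filtration removed the undissolved powder. Go ahead and fit your line.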